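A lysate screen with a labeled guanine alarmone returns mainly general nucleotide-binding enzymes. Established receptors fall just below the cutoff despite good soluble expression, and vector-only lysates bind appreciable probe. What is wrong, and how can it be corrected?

Most likely, host nucleotide-binding proteins are raising the background, while overexpressed GTP binders widen each plate's spread, pushing selective receptors below the cutoff. Try these in order:

- Add about 100 µM unlabeled GTP with magnesium in excess. It should lower vector and GTPase signals while sparing a known selective receptor. If not, titrate, up to 1 mM.
- Check the probe by PEI-cellulose TLC before and after lysate exposure. Repurify it if labeled GTP remains from synthesis, and incubate briefly on ice if lysate degrades it.
- Dilute the lysates twofold to tenfold, since overexpressed receptors often retain signal as host binding falls.

Once established receptors separate from vector controls, rescreen the whole library with and without GTP, since competing only existing hits cannot recover missed binders. Set cutoffs per plate and condition, and keep hits from either pass, because GTP also displaces true targets that bind both nucleotides. Check raw fractions bound too, as a narrower spread alone raises scores. Confirm selectivity with purified protein, where unlabeled alarmone should compete better than GTP. If background persists, use small-scale affinity purification before assaying.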